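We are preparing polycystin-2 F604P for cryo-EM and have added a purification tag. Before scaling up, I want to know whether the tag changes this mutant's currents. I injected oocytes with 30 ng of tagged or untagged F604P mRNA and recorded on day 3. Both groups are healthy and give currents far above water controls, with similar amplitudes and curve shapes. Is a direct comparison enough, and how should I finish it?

Yes, compare them directly on your present schedule. Timing becomes a problem when the question concerns wild-type polycystin-2, which can stay silent at days 3–5 even with 90 ng and needs about a week. Substituting F604P is risky there, because polycystin-1 can push its current in the opposite direction. Your structural target is F604P itself, and it already gives a clear signal, so untagged F604P is the right reference.

1. Stay at 30 ng, since 60 ng can kill most cells by the fifth day.
2. Alternate tagged and untagged oocytes during each session, using identical solutions and voltage steps.
3. Subtract the water-control current, then compare amplitude, reversal potential and rectification.
4. Repeat with oocytes from several frogs, and report the tagged-to-untagged amplitude ratio with a confidence interval. Decide beforehand what difference would matter, because a nonsignificant test alone does not show equivalence.

If the differences fall within your limits, scale up, and state that the tag preserves the currents of F604P in oocytes.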